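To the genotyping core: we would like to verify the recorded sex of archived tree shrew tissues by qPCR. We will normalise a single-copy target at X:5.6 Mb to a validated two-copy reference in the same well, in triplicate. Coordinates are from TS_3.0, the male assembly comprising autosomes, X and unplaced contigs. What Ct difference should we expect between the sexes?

Uneven DNA yield from old tissue is largely dealt with by your in-well reference. The prediction depends more on taking copy number from an address, in a genome whose donor had one chromosome that was given no address at all. Pieces of that chromosome can lodge elsewhere in an assembly while keeping their own inheritance.

A true X-specific target comes up one cycle earlier in females. Yours, however, lies within about 4.54–6.14 Mb, a stretch with male-only coverage that is evidently misplaced Y. We expect no specific female product, and male amplification about one cycle after the reference. You could end up discarding every female as a failed sample.

Please let us classify the locus first. We would compare autosome-normalised read depth locally between known males and females, zeros included. Female depth under about 30% of male depth indicates candidate Y, though not all Y falls so low. Because your primers might also recognise a similar X copy, send DNA from three known animals per sex for PCR confirmation. We will set the scoring rule by whether females amplify earlier, equally or not at all.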